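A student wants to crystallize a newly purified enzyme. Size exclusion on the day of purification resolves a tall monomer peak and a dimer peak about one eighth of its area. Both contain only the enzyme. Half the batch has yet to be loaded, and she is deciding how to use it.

**1. Most people would simply screen the monomer. What could that miss?**

The dimer might be the only form that crystallizes, although either could.

**2. How could she obtain enough dimer?**

She can keep the unloaded half concentrated at 4 °C, check it daily for at least three days and fractionate when the ratio settles. Dimer may then predominate, though this varies between proteins.

**3. Should she merge pools that regenerate each other?**

No. Exchange can erase a pool's ability to crystallize, so she should screen both separately, immediately after elution.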